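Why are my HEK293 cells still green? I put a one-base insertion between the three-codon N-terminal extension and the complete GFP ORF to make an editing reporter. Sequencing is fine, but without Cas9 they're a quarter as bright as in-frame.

Most likely, ribosomes are starting at GFP's own ATG. Because you kept the complete ORF, that codon sits downstream of your insertion, so any ribosome that scans past the first start makes normal GFP. A quarter of the in-frame signal is quite plausible, especially if the first ATG has a weak Kozak context. Reinitiation can contribute too, if the shifted frame stops quickly.

I'd rebuild it with these changes:

- Delete GFP's ATG, since GFP tolerates this well in a fusion. Avoid replacing it with a near-cognate start such as CTG or GTG.
- Give the upstream ATG a strong Kozak context, and check that no other ATG in GFP's frame lies between the insertion and the start of GFP.
- Confirm that the guide target and PAM survive the redesign, and that the expected edits restore the frame without creating a stop.

The quickest test is to transfect the old reporter, the ATG-deleted version and its matching in-frame control without Cas9. Include untransfected cells and a red transfection marker, then run flow at 48 hours. The new reporter should fall close to autofluorescence while its in-frame control stays bright.

If signal persists, there are two less likely explanations:

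- Translation may begin at a near-cognate codon in GFP's frame. Look around the junction and recode any in a good Kozak context.
- Cryptic splicing or transcription initiation may bypass the insertion. RT-PCR across the leader will reveal splicing, while 5' RACE will find alternative starts. Removing the responsible site or changing the backbone should fix it.

Your fallback is an established frameshift reporter layout, with mCherry followed by the target site, a 2A peptide and out-of-frame GFP lacking its ATG. The long upstream ORF leaves little opportunity for scanning into GFP.

When you add Cas9, remember that only about a third of indels restore the right frame, depending on the guide, so GFP reports only a subset of edits.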